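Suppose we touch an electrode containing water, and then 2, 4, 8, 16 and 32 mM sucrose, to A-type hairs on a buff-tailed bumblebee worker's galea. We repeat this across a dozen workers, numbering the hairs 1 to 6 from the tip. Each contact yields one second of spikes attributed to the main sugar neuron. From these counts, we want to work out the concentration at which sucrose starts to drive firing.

Sorting cannot separate sugar spikes S from water spikes W, so at concentration c we count N(c) = S(c) + W(c). Subtracting the blank gives

N(c) − N(0) = S(c) − [W(0) − W(c)].

If sucrose suppresses W as nonstimulating sugars do, the bracket grows toward W(0), hiding sugar spikes. An additive position term is constant across concentrations and cannot cancel it. Since W(0) bounds the error, choose hairs where it is small: use 1–3 in every bee, excluding the more water-responsive 4–6. Evidence for this ranking is sparse, so verify it with water first.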